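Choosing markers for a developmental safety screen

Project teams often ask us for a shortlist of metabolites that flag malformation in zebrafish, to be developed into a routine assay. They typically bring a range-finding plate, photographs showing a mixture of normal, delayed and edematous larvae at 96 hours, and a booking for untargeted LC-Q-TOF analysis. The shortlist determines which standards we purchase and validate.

The customary sample contains dozens of larvae, but its averaged profile cannot distinguish markers of malformation from markers of exposure. Build the shortlist from individuals.

1. Compare tubes of one, two and ten larvae first. One can match ten in filtered features, but experience across labs is mixed. Use singles unless they clearly lose coverage or needed metabolites.
2. Score and freeze larvae separately, selecting 8–12 per condition across phenotypes, so every profile has a known morphology.
3. Freeze-dry and bead-mill each in 500 µL of 80% isopropanol, then centrifuge. A sensitive instrument may need no more material.
4. Reserve pooling for a reference of spare controls at one larva equivalent. Filter against blanks, repeated references and dilutions to remove unreliable signals.
5. Divide by the batch reference median and then the same-clutch control median to reduce run and clutch differences.
6. Shortlist features separating abnormal from normal larvae at the same concentration, because this holds treatment constant. Identify and validate them as associations, without assuming they cause the defect.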